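How much of a band, my dear student, is the thing you wanted? In infected macrophage-like cells, the protein gasdermin D can yield two fragments of almost equal size, only one matching the pore-forming form. Measure them together and you overstate activation. Any size window credits the desired molecule with whatever else falls inside it.

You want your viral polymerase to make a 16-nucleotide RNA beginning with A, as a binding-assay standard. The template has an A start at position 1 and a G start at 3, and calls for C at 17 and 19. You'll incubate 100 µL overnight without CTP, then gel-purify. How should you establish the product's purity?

Your gel slice is just such a window. Withholding a nucleotide makes an imperfect barrier, and G-started RNA that slips through to the second stop is also 16 long. Like the extra fragment, it would be counted as product, making your standard seem purer than it is. The protein fragments can be parted on a better gel, but you can't rely on that for equal-length RNAs.

The band gives only the most A-started RNA you could have, so identify its 5′ ends. Run matched pilots with γ-32P GTP and γ-32P ATP separately, without phosphatase and with inactive-enzyme controls. ATP label shows that your RNA is present, but cannot establish purity. If polymerase-dependent GTP label appears at 16, the slice contains read-through RNA and shouldn't be called pure.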